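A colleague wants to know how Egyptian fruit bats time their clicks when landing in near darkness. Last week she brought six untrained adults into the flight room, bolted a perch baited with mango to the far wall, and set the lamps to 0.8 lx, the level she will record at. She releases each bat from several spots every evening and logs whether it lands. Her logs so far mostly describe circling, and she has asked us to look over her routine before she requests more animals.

Change the lighting before adding animals. Naive bats may fail to learn a perch's location in light where they could use it once familiar, probably because they learn layouts by sight. Leave the perch in place, raise the room to about 28 lx, and train until each bat lands on 80% of trials on two consecutive days, counting repeated approaches. Then return to 0.8 lx and retrain to that criterion before recording. The evidence is thin and longer dim training might work, so follow each bat's daily scores through both stages.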